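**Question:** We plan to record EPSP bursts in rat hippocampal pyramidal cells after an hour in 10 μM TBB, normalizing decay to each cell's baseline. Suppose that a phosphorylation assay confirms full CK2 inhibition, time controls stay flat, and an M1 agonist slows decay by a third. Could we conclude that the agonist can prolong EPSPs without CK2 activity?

**Best answer:** You are reading a blocker's effect through an outcome that several processes feed. If it disturbs a second one, its named target gets the credit or blame. In lake water, for example, an inhibitor of methane-making microbes can stimulate methane production, possibly by photosynthetic bacteria, and so could conceal its own inhibition.

TBB can likewise slow EPSP decay by itself, even with SK channels blocked. That may leave an agonist little room to act while it still inhibits SK current, and normalizing hides the shift. Labs differ on this, so anyone claiming a block should check it on apamin-sensitive current.

But that error needs a response that disappears, and yours would survive. TBB may well lengthen your baseline, but with flat time controls it can't account for further slowing when the agonist arrives. So yes, analyse as planned, and conclude that the agonist can prolong EPSPs without CK2 activity.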